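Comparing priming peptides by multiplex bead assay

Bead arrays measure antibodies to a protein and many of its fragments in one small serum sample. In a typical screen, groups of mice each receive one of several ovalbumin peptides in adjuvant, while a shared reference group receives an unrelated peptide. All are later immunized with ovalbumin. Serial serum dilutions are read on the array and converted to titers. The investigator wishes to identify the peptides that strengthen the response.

A titer from an animal given an unrelated peptide is the outcome of a treatment, and that treatment can lower the later antibody response about threefold. Neither absence of homology nor a negative assay after priming rules this out. When every candidate is divided by one depressed reference, a whole panel of ineffective peptides can appear successful. A more precise instrument cannot help, because the difference arises in the animal.

The screen therefore needs, above all, a concurrent group primed with adjuvant alone. Add a buffer group to reveal the adjuvant's contribution and, where practical, another unrelated peptide. Every group must undergo the same protein immunizations. Approximately 16s²/d² animals per group give 80% power, with s the standard deviation of log10 titers and d the log difference of interest. Screening several candidates requires more.

For analysis, let T, C and A denote the mean log10 titers of a candidate, the unrelated reference and adjuvant alone. The apparent gain separates into two terms:

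T − C = (T − A) + (A − C).

The first measures enhancement by the candidate, and the second measures suppression by the reference. Fit an ANOVA, obtain Tukey confidence intervals, and express each contrast as 10^difference. A candidate qualifies only by exceeding both A and C. Candidates clustered near A, with C beneath them, indicate a suppressive reference. Imprecise estimates remain inconclusive, and a screen lacking a peptide-free group must be repeated with one.

At the final sampling, include beads bearing the unrelated peptide, since antibodies against it may emerge late. Compare antigen-specific cytokines between the reference and adjuvant-only groups. Examine the individual fragment beads as well, because reactivity to a priming peptide and its overlapping neighbors can rise without altering the whole-protein titer. Mechanistic work comes afterward.

The evidence for suppression is slender, so threefold must never serve as a correction factor. Concern is smaller when the reference has already matched adjuvant alone through the same complete regimen.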